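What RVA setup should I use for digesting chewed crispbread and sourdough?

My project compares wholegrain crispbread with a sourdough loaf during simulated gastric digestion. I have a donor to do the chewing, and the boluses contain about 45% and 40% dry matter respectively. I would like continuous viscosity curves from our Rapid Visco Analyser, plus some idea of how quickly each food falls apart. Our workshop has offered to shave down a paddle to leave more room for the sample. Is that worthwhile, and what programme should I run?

Leave the paddle whole and have the workshop put baffles in the cup. A chewed bolus holds together, and against a smooth wall it can ride around with the paddle instead of mixing. You get late breakdown and a curve that says little about the digest. Extra room probably worsens this, because the lump needs a fixed obstacle.

Ask for three plastic strips measuring 1 × 1 × 50 mm, attached upright to the inner wall at 120° intervals. The tightest gap drops from 1.9 mm to roughly 1 mm. Make sure nothing rubs and the strips stay attached in warm acid.

Try each food once and look inside, since a tidy curve does not prove that the lump has gone. Watch for hard bits jamming, too. The settings below have had limited testing, so change the speed or baffles if necessary, then fix them for all runs.

At collection, throw away the first three boluses while the donor's chewing and saliva flow stabilise. The mass to load is 3.1 g divided by the dry matter fraction, so use about 6.9 g of crispbread bolus or 7.8 g of sourdough bolus. Make each up to 12.4 g with water, then dilute 1:1 with gastric fluid containing pepsin and the acid needed for pH 3. That gives about 25 ml at 12.5% solids.

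Programme 120 minutes at 37 °C and 120 rpm, recording each second from the outset, and randomise triplicates.

Expect the baseline to fall for about five minutes and perhaps climb later as components hydrate. Compare its final values, which are relative because you have changed the geometry. Don't filter out the spikes. They are probably fragments catching at the strips, and when they stop is your qualitative guide to disintegration. Cohesive crispbread may keep spiking for well over an hour.

Finally, verify breakdown by neutralising with bicarbonate and wet-sieving the same day through meshes from about 3 mm to 0.25 mm.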